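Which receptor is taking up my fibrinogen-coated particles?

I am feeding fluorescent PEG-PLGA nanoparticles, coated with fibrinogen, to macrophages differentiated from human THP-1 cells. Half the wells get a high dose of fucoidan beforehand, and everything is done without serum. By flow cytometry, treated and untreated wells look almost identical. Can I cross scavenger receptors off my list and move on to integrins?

Most people would compare those two groups and move on, but a flat signal can hide blockade. Saturating fucoidan can raise uptake of protein-free particles, and such a rise could cancel your inhibition. This is known for polymersomes in serum-free RAW 264.7 cells, so check whether it applies to yours. Run uncoated and fibrinogen-coated particles side by side, each with fucoidan and vehicle. Subtract cell-only background, then calculate fucoidan/vehicle fluorescence for each. If the uncoated ratio exceeds one while the coated ratio stays near one, keep scavenger receptors listed and test them by knockdown.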